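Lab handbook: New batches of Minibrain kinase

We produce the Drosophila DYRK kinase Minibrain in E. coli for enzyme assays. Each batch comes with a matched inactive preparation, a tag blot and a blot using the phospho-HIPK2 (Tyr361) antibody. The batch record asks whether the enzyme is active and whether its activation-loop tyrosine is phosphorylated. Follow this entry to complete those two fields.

1. Fill in the activity field from the existing blots. A band in wild type alone, at matched loading, supports folding and tyrosine autophosphorylation.
2. Leave the residue field open. The inactive protein loses all its sites at once. Moreover, this antibody recognizes the Y321F mutant of mammalian DYRK1A made in bacteria, so homology and customary use are insufficient grounds.
3. Grow the Minibrain loop tyrosine-to-phenylalanine mutant beside the other two constructs. This is the essential control, because it tests whether binding requires that residue.
4. Repeat both blots and add general phosphotyrosine detection. Correct for loading by dividing by the tag signal, unless the tag is barely visible. The inactive lane defines background.
5. Enter "confirmed" if the loop mutant loses the HIPK2 antibody band but keeps other phosphotyrosine. Losing both could merely reflect inactivity.
6. Enter "unassigned" otherwise. Never estimate occupancy by subtracting the loop mutant from wild type, since their activities may differ.
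7. Request tandem mass spectrometry when a project depends on an unassigned site, because it locates phosphate independently of antibodies.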